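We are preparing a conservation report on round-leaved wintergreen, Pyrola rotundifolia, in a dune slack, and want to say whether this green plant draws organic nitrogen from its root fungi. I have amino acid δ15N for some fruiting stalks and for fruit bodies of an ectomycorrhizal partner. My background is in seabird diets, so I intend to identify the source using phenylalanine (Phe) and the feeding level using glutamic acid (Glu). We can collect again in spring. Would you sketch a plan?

What stands out is that your consumer is a plant, which uses Phe to make lignin and other phenylpropanoids. Removing nitrogen along that route probably leaves the remaining Phe heavier, although this explanation is untested. In fungus-fed plants, Phe may sit some 10–20‰ above the source while Glu is almost unaltered. Matching Phe could therefore make you reject the true partner. It also erases the fungus's Glu gain from the Glu–Phe difference, so the feeding level would suggest an autotroph.

Use the spring visit to assess the compounds individually.

1. Establish several plots, about 2 × 2 m each, around wintergreen patches. Sample several fully autotrophic species in every one, avoiding orchids and other wintergreens. This is the main gap in your data.
2. Take young, fungus-free leaves of similar age from all plants. Leave the fruiting stalks out, as lignified material can run a few per mil high.
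3. Find wintergreen δ15N minus the plot's reference average for Glu, and repeat for Phe.
4. Find wintergreen minus fungus for each, preferably with local fruit bodies. Well-colonised roots are a poorer option. Without either, approximate the fungus as reference Glu + 6.5‰ and reference Phe − 0.7‰, accepting that this provides no separate confirmation.
5. Conclude that organic uptake is supported if both differences in step 3 are positive beyond the references' scatter and Phe shows the greater increase in step 4. Phe does not have to lead in step 3.
6. Check that the fruit bodies give roughly 2–3 using (Glu − Phe + 8.4)/7.6 + 1, and weigh your verdict against bulk δ13C, δ15N and nitrogen concentration.

Word the report cautiously, because fungal comparisons are scarce and application to green plants is preliminary. If wintergreen resembles its neighbours, you have no support, but soil ammonium and nitrate could be diluting the signal. If it is strongly enriched, you still cannot infer carbon transfer or how much it relies on fungi. Direct proof of nitrogen movement would need isotope labelling.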